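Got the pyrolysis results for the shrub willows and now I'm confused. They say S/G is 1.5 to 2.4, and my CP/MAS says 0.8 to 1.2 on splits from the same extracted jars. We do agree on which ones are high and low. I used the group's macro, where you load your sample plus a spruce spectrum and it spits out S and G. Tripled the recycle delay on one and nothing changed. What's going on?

Your macro is probably undercounting S. It sounds like the usual softwood subtraction, which scales spruce to your signal near 148 ppm and calls the remainder S. Spruce has its own shoulder near 153 ppm, so subtracting it probably removes real S signal. Free phenolic syringyl units near 148 ppm also get counted as G. The ratios can roughly halve while the ranking survives, and a longer recycle delay cannot help.

I would check it in this order:

1. Find out where the macro scales the spruce, and plot the difference spectrum. Then fit the unsubtracted spectra with S at 153 ppm and G at 148.5 and 146.5 ppm. Set positions, widths and shapes on one representative spectrum, and let only amplitudes vary between samples. Divide the S area by the summed G areas. This may not close the gap in every lab, so try several starting values and compare with your pyrolysis results.

2. Check whether the stems were milled with bark. Residual willow tannins add signal near 145 and 155 ppm. If so, compare a debarked sample extracted with 70% aqueous acetone.

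3. Ask which pyrolysis peaks were summed and whether response factors were used. Pyrolysis can read high because S units release monomers more readily, so it may contribute to the gap too.

For an independent check, run HSQC on one high and one low sample. It can lean towards S, though less than thioacidolysis. Meanwhile, report the pyrolysis values with the method named, and use the macro's values for ranking only. Tell whoever maintains the macro, since other hardwood results may carry the same bias.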